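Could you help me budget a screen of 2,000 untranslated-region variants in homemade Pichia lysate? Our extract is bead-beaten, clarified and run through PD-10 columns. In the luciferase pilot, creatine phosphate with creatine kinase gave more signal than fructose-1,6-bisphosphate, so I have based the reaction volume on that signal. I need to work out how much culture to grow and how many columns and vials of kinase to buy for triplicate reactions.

Hold the order, because you may need neither columns nor kinase. Fructose-1,6-bisphosphate (FBP) feeds the extract's glycolysis, and PD-10 columns probably remove small molecules it requires. In unfiltered Pichia lysate, FBP can yield about twice as much as creatine phosphate. Support for that figure is slim, so measure it before budgeting.

1. Make fresh extract and keep half off the column. Buying NAD and phosphate to repair filtered extract is unlikely to help, and NAD can reduce output in crude extract.

2. Try both sources in each half at 20 mM with 35% lysate, using one luciferase template and no-template controls.

3. Optimise FBP together with magnesium, buffer, nucleotides and potassium, and tune creatine phosphate separately. Choose crude extract with FBP if it at least ties across independent batches.

4. Set the reaction volume from the winning signal. Your lysate requirement is 6,000 × reaction volume × lysate fraction. At 10 µL and 35%, that is 21 mL before controls and dead volume. Divide the total by your lysate recovery per litre to get the culture volume.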